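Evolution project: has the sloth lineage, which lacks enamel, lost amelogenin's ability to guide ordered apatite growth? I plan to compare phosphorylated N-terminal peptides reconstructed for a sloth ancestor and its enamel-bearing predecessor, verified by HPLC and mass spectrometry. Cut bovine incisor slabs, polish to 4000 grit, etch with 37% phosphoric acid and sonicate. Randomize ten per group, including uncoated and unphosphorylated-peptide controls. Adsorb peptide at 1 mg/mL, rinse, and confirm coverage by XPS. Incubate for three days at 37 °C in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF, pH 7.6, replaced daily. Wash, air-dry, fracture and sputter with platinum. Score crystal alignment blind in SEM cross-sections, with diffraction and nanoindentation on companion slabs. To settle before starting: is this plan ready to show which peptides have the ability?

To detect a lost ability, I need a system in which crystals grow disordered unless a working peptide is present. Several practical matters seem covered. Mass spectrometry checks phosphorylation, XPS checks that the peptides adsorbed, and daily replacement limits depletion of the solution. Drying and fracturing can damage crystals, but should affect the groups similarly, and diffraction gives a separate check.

But can a working peptide make itself seen in this bath? A thin adsorbed film controls only what grows at the surface, and 2.58 mM calcium with 1.55 mM phosphate at pH 7.6 is supersaturated enough that mineral may precipitate independently of it. Reasoning only raises that possibility. It has been observed experimentally that such a buffer can leave every group disordered, despite trace fluoride and daily changes, so a functional peptide could look dead.

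Slower deposition is more favorable. In artificial saliva, capable coatings give early order at three days and compact rods by six, while controls gain little. Gels, stabilized precursors or higher fluoride may permit order even in concentrated media, but you have none of these. The evidence covers one peptide family, and precipitation is only the probable cause.

I would change to artificial saliva, replaced daily for six days at 37 °C. First incubate it for a day without enamel and confirm that no sediment or turbidity develops.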